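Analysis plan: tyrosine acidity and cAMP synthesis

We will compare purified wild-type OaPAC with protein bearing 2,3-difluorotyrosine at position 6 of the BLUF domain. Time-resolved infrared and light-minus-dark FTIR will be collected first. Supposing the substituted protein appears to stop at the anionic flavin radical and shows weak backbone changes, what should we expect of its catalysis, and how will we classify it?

We expect near-wild-type kcat/KM under continuous light, because this variant works despite such spectra. Why remains unresolved.

We will measure rates across an ATP series in darkness and sustained blue light, alongside wild type and enzyme-free blanks. We will report absolute dark rates, kcat and KM, since a reduced KM can offset roughly halved turnover. Any small flavin red shift will count only as a provisional hint.

Rates will determine classification: photoactive if light increases them, constitutive if equally active in both conditions, and inactive within detection limits if at background while wild type responds.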